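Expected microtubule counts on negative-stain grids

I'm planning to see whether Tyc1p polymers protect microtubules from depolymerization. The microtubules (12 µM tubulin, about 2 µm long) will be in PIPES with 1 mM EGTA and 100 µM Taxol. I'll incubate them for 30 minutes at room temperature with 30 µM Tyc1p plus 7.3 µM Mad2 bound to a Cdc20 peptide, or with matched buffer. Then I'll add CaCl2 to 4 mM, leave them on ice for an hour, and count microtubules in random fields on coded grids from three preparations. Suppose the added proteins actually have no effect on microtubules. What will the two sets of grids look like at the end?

Let's imagine we ended up wrongly claiming protection, with the buffer control looking fine, and trace back how that could happen. Taxol is the first suspect, because 100 µM is ample to saturate 12 µM tubulin and could leave survivors. But both tubes contain it, so it raises both counts equally. It would spoil the experiment only if so much polymer survived that we had no room to see protection. Taxol microtubules tolerate cold or calcium alone fairly well, but millimolar calcium combined with ice is an effective way to disassemble them. After the EGTA takes its share, we have roughly 3 mM free calcium acting for an hour on short microtubules. We should expect extensive loss, perhaps with some remnants.

Could the added proteins weaken that challenge by binding calcium? We have under 40 µM protein, so even several ions per molecule would remove only a small fraction of the 3 mM. That won't change the outcome.

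That brings us to the grid, where the buffer control cannot show what the extra protein contributes. If we counted Tyc1p polymers as microtubules, we would get false protection, and coding the grids wouldn't prevent it. However, a microtubule is about 25 nm wide, with parallel walls, a stain-filled lumen and protofilament striations. Thin filaments or bundles would have to imitate those features, which is unlikely if we score at adequate magnification. A grid of the added proteins without tubulin would give us a useful reference.

So we should expect both sets of grids to show few or no intact microtubules, with similarly low counts of short remnants amid tubulin debris or curled oligomers. The protein grids may also carry Tyc1p polymers and more background. Sampling each tube before adding calcium would document the loss, and applying the final samples promptly while cold will prevent regrowth.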